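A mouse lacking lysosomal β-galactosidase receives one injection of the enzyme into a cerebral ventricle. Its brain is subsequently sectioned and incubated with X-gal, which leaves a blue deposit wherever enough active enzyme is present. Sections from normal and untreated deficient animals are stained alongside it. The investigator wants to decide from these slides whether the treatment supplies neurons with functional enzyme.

Collect the brain at 48 hours or later. A neuron stains only after enzyme has crossed tissue, entered it and accumulated to a detectable level. Fluid turnover, culture uptake and bulk distribution do not time that whole sequence, which takes roughly two days. Earlier negatives therefore cannot establish failure.

Once internalized, activity declines as 2^(−t/H) over time t. Taking the fibroblast half-life, H ≈ 9 days, four days costs about a quarter of the signal, whereas early sampling can miss it all. Evidence on onset is sparse, so check with another group at 72 to 96 hours.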